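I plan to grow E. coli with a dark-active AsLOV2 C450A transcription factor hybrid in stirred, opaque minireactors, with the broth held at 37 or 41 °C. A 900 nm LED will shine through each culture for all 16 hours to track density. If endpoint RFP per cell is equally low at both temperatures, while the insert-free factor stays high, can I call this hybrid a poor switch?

Continuous exposure of something only nominally unresponsive is worth a pause, because surviving activity can be mistaken for something else. Mouse kidney extracts, for instance, retain native phosphatase activity after treatments meant to silence it, and so mimic reporter expression. C450A has its own remainder: though protected against brief handling light, hybrids turn off under 16 hours of blue light at about 6 W/m². That could make a good switch look dead at both temperatures.

For this to happen, though, the flavin has to absorb the light. It doesn't absorb at 900 nm, and your vessels exclude everything else, so the domain is effectively in darkness. Keep the density monitor running and take that result at face value: this hybrid would be a poor switch between those temperatures.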